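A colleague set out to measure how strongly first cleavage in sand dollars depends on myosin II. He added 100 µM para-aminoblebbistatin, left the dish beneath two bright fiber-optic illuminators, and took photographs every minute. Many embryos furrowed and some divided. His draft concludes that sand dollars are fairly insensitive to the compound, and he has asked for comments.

A cleavage count with this inhibitor can reflect the lighting as well as the dose. In purple sea urchins, 5–7 minutes of intense white light can restore constriction without removal of the drug, its reputation for photostability notwithstanding. His continuously lit dish therefore cannot establish insensitivity.

He should prepare fresh 100 µM solution with rapid vortexing, treat embryos well before cleavage, and divide them between two dark dishes. A third dish containing only solvent will show when division is due. Once those controls have cleaved, he should expose one treated dish to full lamp power for 5–7 minutes while the other stays covered at the same measured temperature. After allowing time for division, he should fix both in subdued light and tally furrowing and complete cleavage separately. Mild equatorial flattening is compatible with arrest.

Division confined to the lit dish would implicate his imaging. Division in both would justify examining dose, solubility and species sensitivity. This check matters because release has only been described qualitatively in one urchin species, and a role for lamp heat remains possible.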